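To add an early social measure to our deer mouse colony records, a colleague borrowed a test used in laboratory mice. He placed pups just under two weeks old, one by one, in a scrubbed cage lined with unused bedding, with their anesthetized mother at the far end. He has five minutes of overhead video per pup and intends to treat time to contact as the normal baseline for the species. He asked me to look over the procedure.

Nothing under these pups' feet smelled of home. In laboratory mice around 13 days old, such a floor can make most pups freeze, even with the mother's scent in the cage. A baseline collected that way might mainly describe their response to a strange place.

Whether deer mice react similarly is uncertain. Rat pups can be tested without soiled bedding in much longer trials, so the need should be checked for each species.

I recommend scoring his videos for immobility, then piloting two floors with new pups, splitting several litters between them. One floor is clean corncob. The other uses the laboratory mouse recipe for a standard cage, which is 100 cc of clean corncob plus 30 cc of soiled bedding from the pup's own home. He should distribute it uniformly so that no patch competes with the mother, renew it each trial, and keep the animals warm.

If the mixture reduces freezing, he should adopt it throughout. Longer trials make sense when pups are walking but arriving late.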